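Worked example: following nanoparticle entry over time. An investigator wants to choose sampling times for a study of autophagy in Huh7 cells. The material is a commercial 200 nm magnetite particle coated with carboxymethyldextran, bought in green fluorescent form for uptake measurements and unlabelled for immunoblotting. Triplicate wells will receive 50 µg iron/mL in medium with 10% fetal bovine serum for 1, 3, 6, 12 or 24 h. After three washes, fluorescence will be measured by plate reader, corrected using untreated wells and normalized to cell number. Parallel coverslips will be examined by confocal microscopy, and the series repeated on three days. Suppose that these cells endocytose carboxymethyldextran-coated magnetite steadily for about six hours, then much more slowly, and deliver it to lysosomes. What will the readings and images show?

Let's picture what accumulates. The plate reader counts fluorescence remaining after washing, so we are following the cells' total load. Delivery to lysosomes moves that load around without removing it, and magnetite breaks down slowly relative to our first six hours.

Could the dye make these particles a poor stand-in for the unlabelled ones? To change our sampling times, it would have to alter aggregation or cell binding enough to shift uptake by hours. A small dye adds almost nothing to a 200 nm particle, and both versions present carboxymethyldextran covered with serum proteins. A shift that large is unlikely.

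Could lysosomal acidity hide the signal? Exposed fluorescein would dim substantially, but green does not necessarily mean fluorescein, and dyes embedded beneath a coating are generally much less affected. We can confirm the dye on the product sheet, but nothing given suggests that we should predict a falling curve.

We might also count particles stuck to cells or plastic, which untreated wells cannot correct for. Serum, the hydrophilic negative coating and three washes should keep this modest. It will matter most at one hour, when little is inside, and confocal sections will distinguish surface deposits from internal particles.

We should therefore see fluorescence per cell rise roughly in proportion to time through 1, 3 and 6 hours, then bend towards a plateau, with smaller hourly gains at 12 and 24 hours. Cell division may flatten the last interval further. The images should show a few peripheral green dots early, followed by more numerous, brighter clusters around the nucleus, with the nucleus itself dark. That pattern fits lysosomal delivery, although identifying the compartment requires a marker such as LAMP1. For the autophagy blots, we can use 3 hours for active uptake, 6 hours for the end of rapid loading and 24 hours for sustained exposure.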